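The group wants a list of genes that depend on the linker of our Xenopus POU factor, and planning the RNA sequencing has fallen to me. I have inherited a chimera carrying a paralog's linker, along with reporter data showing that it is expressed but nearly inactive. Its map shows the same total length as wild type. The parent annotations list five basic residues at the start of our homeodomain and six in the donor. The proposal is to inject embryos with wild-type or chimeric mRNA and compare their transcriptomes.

The donor's cluster is one residue longer than ours, yet the chimera's length is unchanged. If someone simply exchanged equal stretches, the first donor basic residue probably came along as linker. My gene list would then mix the effects of the linker with those of an extended DNA-binding cluster, and more replicates could never separate them.

I will read the junction before booking any sequencing. I need to mark both complete clusters, pin their first and last residues together, and put the gap inside ours. The donor piece must finish before its six basic residues, followed directly by our five. If the inherited clone has six, I will rebuild it one residue shorter.

Next I will run both versions and wild type through the reporter assay at similar protein levels. The corrected version might regain substantial activity, although the precedent is just one pair of mouse proteins. A neutral residue at the disputed position would help distinguish charge from spacing.

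Both versions will go into the embryos, and I will call a gene linker-dependent only if its change holds in both.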